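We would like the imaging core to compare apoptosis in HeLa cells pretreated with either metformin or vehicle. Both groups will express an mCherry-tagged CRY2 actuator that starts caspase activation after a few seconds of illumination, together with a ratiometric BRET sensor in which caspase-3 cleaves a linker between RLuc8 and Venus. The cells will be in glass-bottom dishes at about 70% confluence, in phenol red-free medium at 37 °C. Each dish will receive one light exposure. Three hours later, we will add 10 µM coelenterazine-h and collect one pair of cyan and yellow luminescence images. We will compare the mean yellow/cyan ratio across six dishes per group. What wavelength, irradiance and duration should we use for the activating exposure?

CRY2 absorbs through its flavin cofactor, so a brief pulse at 450 to 470 nm is the natural choice. The question is whether anything between that pulse and the final images requires a different exposure.

RLuc8 emits near 480 nm and could itself activate CRY2. However, substrate arrives only at three hours, and one promptly acquired image pair leaves little time for additional caspase activation and sensor cleavage. Conversely, the activating light will be long gone by imaging, and a few seconds at low irradiance should cause negligible Venus bleaching or riboflavin-mediated toxicity.

CRY2 returns to its dark state within minutes, but the actuator is stated to start caspase activation within seconds, and proteolysis is irreversible. Sustained illumination is therefore unnecessary.

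Metformin could alter ATP levels, cell number or sensor expression. RLuc8 needs no ATP, and the ratio largely cancels differences in sensor abundance. Dying cells may detach or leak sensor, but the protocol includes no wash, and extensive lysis is unlikely by three hours.

The stated facts do not settle the strength of the stimulus. Caspase-3 activation is nearly all-or-none in each cell, so the dish average mainly reflects the fraction responding. A pulse that commits every expressing cell could conceal a metformin effect, and the dose at which that happens depends on actuator expression. The same sensitivity makes unintended activation by room light a risk.

The recommended exposure is a single, uniform 470 nm LED pulse at 5 mW/cm², measured at the cell plane, for 5 seconds, giving 5 × 5 = 25 mJ/cm². This should lower the yellow/cyan ratio at three hours. Confidence is high in the wavelength and moderate in the dose. Two precautions are worthwhile: confirm in vehicle dishes that the response lies between dark and saturating exposures, adjusting the duration if needed, and keep the cells dark or under dim red light at all other times.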